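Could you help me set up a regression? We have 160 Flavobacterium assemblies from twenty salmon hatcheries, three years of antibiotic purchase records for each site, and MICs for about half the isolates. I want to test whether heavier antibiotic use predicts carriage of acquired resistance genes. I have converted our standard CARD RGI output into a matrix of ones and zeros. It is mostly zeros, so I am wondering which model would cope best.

Check those zeros before fitting anything. By default, RGI omits hits below a gene-specific bitscore cutoff, which can exclude an intact gene with only a few substitutions. If such a variant dominates a hatchery, that site will appear free of the gene, and your association could weaken or even reverse. How often this happens is not established, so find out in your own data.

1. Rerun all assemblies through `rgi main` with `--include_loose`. This matters most. Do not rely on `--include_nudge`, which promotes hits with at least 95% identity regardless of length.
2. Filter protein homolog hits in every category, including Strict. Begin with at least 80% identity and 80–120% of reference length, and require alignment across most of the reference.
3. Check these unvalidated thresholds by sorting on identity and looking for a gap. Examine intermediate hits and any with `Best_Hit_Bitscore` just under `Pass_Bitscore`.
4. Screen all 160 with ResFinder, retaining imperfect matches. If you have a known carrier of a local variant, confirm that your pipeline recovers it.
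5. Enter a one for each intact gene supported by both tools, and decide conflicts by direct alignment. Neighbouring mobility genes and unusual GC content support treating a gene as acquired.
6. Compare the matrix with your MICs. Where resistance is unexplained, search the annotations and accessory genes, keeping candidates in a separate table. Point mutations, such as those in gyrA, need their own analysis.
7. Define zero as "not detected", and record software versions, database versions and thresholds.

Then, for each gene with enough carriers across sites, fit a logistic mixed model such as `carriage ~ use + (1 | hatchery)`. The random intercept allows for isolates from one site being related. If carriers remain very rare, report counts by hatchery instead.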